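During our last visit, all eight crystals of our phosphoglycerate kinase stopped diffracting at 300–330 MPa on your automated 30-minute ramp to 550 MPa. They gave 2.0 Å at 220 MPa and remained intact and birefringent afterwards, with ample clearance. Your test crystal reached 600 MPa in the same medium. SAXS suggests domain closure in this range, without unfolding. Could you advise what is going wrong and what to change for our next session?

The likeliest cause is that domain closure disorders the lattice, either because the continuous ramp leaves mixed conformers or because the closed form cannot fit. The narrow threshold matches your SAXS results, while the clearance and test crystal argue against crushing or a problem with the medium. Birefringence can survive the loss of diffracting order.

For the next session, I suggest the following:

1. Schedule an overnight hold well below the transition, which may let the lattice switch cooperatively. Keep a fresh crystal near 200 MPa for 12 to 16 hours, even if diffraction weakens. Recheck the pressure, then try 50 MPa steps every five to ten minutes, with a weak still image at each. Collect at 550 MPa once the cell dimensions settle. This may not work for so large a motion, but try a longer hold or another holding pressure before blaming the packing.

2. Bring crystals grown in the closed state as a fallback. Try about 10 mM ADP, 25 mM magnesium chloride and 25 to 50 mM 3-phosphoglycerate, with 2 mM aluminium chloride and 20 mM ammonium fluoride to form the transition-state analogue. Screen afresh, since soaking may disorder open crystals too.

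3. Return a failed crystal to 220 MPa and retest after thirty minutes. Recovery indicates a reversible transition. Otherwise, light glutaraldehyde cross-linking is worth one trial, though it may restrict closure.

4. Secure datasets from a separate crystal at 220, 260 and 290 MPa to capture any early hinge motion.

If the holds fail and you need closure without ligands, screen for another crystal form or attempt growth in the cell above 350 MPa, collecting without decompression.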